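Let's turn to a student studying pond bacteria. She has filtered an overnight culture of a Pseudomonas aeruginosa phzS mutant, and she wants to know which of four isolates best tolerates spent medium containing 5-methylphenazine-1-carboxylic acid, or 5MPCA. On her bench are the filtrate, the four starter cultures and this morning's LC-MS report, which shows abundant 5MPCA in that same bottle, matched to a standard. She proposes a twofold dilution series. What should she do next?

You may remember that a pathway diagram can mislead us here. Knocking out phzS ought to make 5MPCA pile up, yet the overnight supernatant can have next to none. If you assume it is there, you may call an isolate tolerant when it was never exposed.

In that event, you switch to E. coli carrying phzA-G, phzM and a phzS gene frameshifted near its end. You grow it at 30 °C, keep the plasmid selected, and make the filtrate more active with 5 mM dithiothreitol. Different labs have had different outcomes, which is why you should always measure your own material.

Now, what was on her bench? She has that very measurement, made today on the bottle she will use. The compound is present, so she has no reason to build another producer.

She should run her dilution series as proposed, with equal inocula, good aeration and equally diluted control spent medium. Then she can rank the isolates by growth relative to their controls. That ranking describes tolerance of the whole filtrate, which is just what she asked about.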